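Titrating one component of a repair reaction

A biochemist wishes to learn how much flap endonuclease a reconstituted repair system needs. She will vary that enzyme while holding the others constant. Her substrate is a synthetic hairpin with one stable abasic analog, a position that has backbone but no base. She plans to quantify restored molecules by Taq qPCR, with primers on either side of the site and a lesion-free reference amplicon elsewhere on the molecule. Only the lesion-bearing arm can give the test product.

A repair assay of this kind works when unrepaired molecules amplify much less than repaired ones. The choice of primers therefore depends on how readily the polymerase passes the lesion.

Some damaged bases are incomplete obstacles. Taq gets past thymine glycol in a synthetic hairpin, for example, so flanking primers credit some unrepaired DNA as repaired. For that substrate, a primer that covers the lesion and ends one nucleotide beyond it gives better discrimination.

An abasic analog, however, strongly blocks Taq in a hairpin template. Unrepaired molecules already contribute little, as do intermediates that have been cut but not resealed. Ordinary primers are sufficient, and there is no need to screen overlapping ones.

The usual calculation applies. For each reaction, subtract the reference threshold cycle from the test threshold cycle. Subtract the corresponding difference for undamaged hairpin to obtain ΔΔCt. Assuming doubling each cycle, relative signal is f = 2^(−ΔΔCt), and the repaired fraction is (f − b)/(1 − b), with b the value for untreated substrate. She should keep her primers and choose the lowest enzyme concentration at which repair levels off.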